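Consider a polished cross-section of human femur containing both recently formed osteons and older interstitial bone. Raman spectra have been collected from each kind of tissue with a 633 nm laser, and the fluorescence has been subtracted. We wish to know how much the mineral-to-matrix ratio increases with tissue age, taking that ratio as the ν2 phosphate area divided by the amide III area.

The laser illuminates apatite and matrix together, and their scattering adds. Near ν2, therefore,

S(x) = P(x) + O(x) + B(x),

where P is phosphate, B is leftover background, and O is an organic shoulder near 393 cm⁻¹ extending across 380–410 cm⁻¹.

Integrating S − B yields area(P) + area(O), an overestimate that is proportionally largest in young osteons. A baseline touching the shoulder treats O as background, sits too high and removes part of P. Hence O needs its own term.

Estimate B as a line through 370–378 and 495–505 cm⁻¹. Over 375–500 cm⁻¹, write

S − B = Σ hᵢ exp[−4 ln2 (x − cᵢ)²/wᵢ²], with i = 0,…,4 and hᵢ ≥ 0.

Term 0 represents O, with c₀ bounded to 388–397 cm⁻¹. The others begin at 420, 430, 450 and 460 cm⁻¹, their full widths at half maximum, wᵢ, limited to keep them off the shoulder. Determine centres and widths from the mean spectrum and hold individual fits near them.

Each Gaussian integrates to 1.0645hw, so

area(P) ≈ 1.0645(h₁w₁ + h₂w₂ + h₃w₃ + h₄w₄).

Term 0 is excluded. The result remains approximate because some organic signal may lie directly beneath P.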